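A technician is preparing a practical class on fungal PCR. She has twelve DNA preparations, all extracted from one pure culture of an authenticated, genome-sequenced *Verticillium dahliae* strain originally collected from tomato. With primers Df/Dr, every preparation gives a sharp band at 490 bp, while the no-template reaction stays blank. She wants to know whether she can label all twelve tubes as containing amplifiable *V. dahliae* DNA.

A band forms when both primers bind sufficiently well to amplifiable template. It therefore implies DNA from some species that those primers accept. For Df/Dr, the candidates include *V. dahliae*, its lookalike *Gibellulopsis nigrescens*, *V. isaacii* and *V. longisporum* A1/D1. It follows that naming an unknown culture requires ITS sequencing and comparison with trusted references.

Here, however, every tube comes from one already sequenced strain, which reduces the candidates to one. Only amplifiability was unknown, and the bands, with a clean blank, establish it. She can label all twelve as planned.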